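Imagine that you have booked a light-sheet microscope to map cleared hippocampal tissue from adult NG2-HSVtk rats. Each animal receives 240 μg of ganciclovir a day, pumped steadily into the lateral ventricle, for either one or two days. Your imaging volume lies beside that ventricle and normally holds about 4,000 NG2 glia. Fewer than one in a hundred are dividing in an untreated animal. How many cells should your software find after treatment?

A hasty answer leaves most of those cells in place, and then you blame the clearing protocol when the image comes back dark. The mistake is to treat the dividing fraction as fixed.

These glia replace missing neighbors. The drug kills the few that are dividing, others begin dividing to fill the gaps, and the pump is still running when they do. This cycle appears fast enough to reach virtually everyone in two days.

So multiply your baseline by about 0.15 for one day, giving around 600 cells with plenty of scatter. For two days, multiply by less than 0.01, giving fewer than 40. You may feel safer splitting the difference and predicting 70% loss. That leaves 1,200 cells, which is dozens of times too many.

Not every lab sees the same depletion, so test yours in conventional sections. Count cells carrying both NG2 and Olig2, and give BrdU during infusion to look for recruitment. Do not carry this forecast over to tissue far from the ventricle.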